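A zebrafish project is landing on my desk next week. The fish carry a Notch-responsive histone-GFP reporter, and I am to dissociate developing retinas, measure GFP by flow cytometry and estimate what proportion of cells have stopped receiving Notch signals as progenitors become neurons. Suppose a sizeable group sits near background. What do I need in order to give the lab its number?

A quick count would treat "dim" as "unsignaled" without evidence that they coincide. With an H2B-Venus Notch reporter, about half of mouse marginal zone B cells are dim despite high Hes1, and differentiating B cells in LPS are more often dim at equal division number. That is known for mouse B cells, so I'll assume neither fidelity nor failure in fish retina.

I'll compare GFP at matched differentiation stage and, where I can track it, division number. I'll sort dim and bright cells, measure the endogenous target her4, and count a dim fraction as unsignaled only if her4 is low too.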